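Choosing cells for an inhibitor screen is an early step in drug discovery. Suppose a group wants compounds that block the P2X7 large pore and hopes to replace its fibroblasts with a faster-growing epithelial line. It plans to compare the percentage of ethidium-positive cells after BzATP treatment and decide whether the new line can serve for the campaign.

The substitution depends on whether the new line's signal represents the large pore. If that is unverified, the hits can be described only as inhibitors of ethidium uptake. Similar final percentages do not verify it. Monolayers of the corneal line HCLE reach roughly the fibroblast percentage, although their uptake begins later and the larger dye TO-PRO-3 is undetectable in attached cells. Agreement between the dyes therefore cannot be presumed in another line.

Qualify the candidate before screening. Plate it beside pore-forming fibroblasts, assign ethidium and TO-PRO-3 to different wells, and include vehicle and selective antagonist conditions. After adding 100 µM BzATP, record continuously for 20 minutes at 37°C in 5% CO2. Compare the onset of staining and the fraction of attached cells stained. The run is valid when the fibroblasts show antagonist-sensitive entry of each dye.

A candidate that does the same can be screened with ethidium alone under those conditions. A candidate that admits only ethidium has unresolved pore status. In that event, document its response to each dye and keep the fibroblasts for the screen.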